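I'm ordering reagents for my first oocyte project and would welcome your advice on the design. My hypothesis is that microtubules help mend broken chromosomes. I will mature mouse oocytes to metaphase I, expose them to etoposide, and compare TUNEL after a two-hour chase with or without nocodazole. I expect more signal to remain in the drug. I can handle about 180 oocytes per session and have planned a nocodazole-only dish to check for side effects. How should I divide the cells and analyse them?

Add comet reagents to your order, because TUNEL may contradict your hypothesis even if you are right. A chase without microtubules leaves damaged bivalents disorganised, and they can stain more faintly than controls that really are repairing. Your drug-only dish will give no warning, since undamaged chromosomes keep their structure in nocodazole. Samples fixed immediately after etoposide will still light up, too.

Begin by dividing each session into six groups of about 30: undamaged, freshly damaged and recovered, each with and without nocodazole. Split every group between spreads and comets. Take particular care of the cells that recover from damage in the drug, because they are the ones that test whether TUNEL works here.

On the spreads, assess shape before brightness. Count the proportion of cruciform bivalents, and stain SMC3 and SMC4 to count normal cohesin and condensin axes. Where groups differ in these scores, do not trust their TUNEL comparison.

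Let the comets decide how much damage is left. The faint staining is attributed to the enzyme failing to reach breaks, although that remains an inference, and lysed comet samples avoid this dependence. Alkaline comets include single-strand lesions, so run neutral ones as well if your claim concerns double-strand breaks.

Within each session and treatment, work out (recovered − undamaged)/(freshly damaged − undamaged) separately for each assay. A larger comet fraction in nocodazole would support your hypothesis. If it comes with low TUNEL and disordered bivalents, TUNEL has missed damage, and no established factor can correct it. Conclude that repair improved only if the comets also say so.

Use a later session to measure phosphorylated MDC1 on chromosomes relative to spindle poles. Microtubules recruit it as part of the CIP2A–MDC1–TOPBP1 complex, so expect a weaker rise after damage in nocodazole. Include a taxol arm, where stabilised microtubules should leave the recovering bivalents better organised.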